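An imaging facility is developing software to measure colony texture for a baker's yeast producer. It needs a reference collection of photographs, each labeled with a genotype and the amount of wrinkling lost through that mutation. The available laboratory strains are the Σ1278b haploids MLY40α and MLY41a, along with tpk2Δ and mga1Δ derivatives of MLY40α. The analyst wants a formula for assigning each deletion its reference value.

A photograph records the combined action of everything in a strain's genome. Write its texture as

T = B − mA − rR − dD − iRD.

B is the baseline, and A, R and D equal one for MATα, defective RIM15 and the deletion, respectively, or zero otherwise. Subtracting a knockout from its parent cancels the first three terms and leaves d + iR. This equals the desired reference value, d, only when R is zero.

In MLY40α, R is one, because it has the RIM15 nonsense change 1216G>T. MLY41a is intact. Since r is small, the parent looks normal. For TPK2 and MGA1, however, d is small and i is large, so the existing photographs would teach the software double-mutant textures under single-gene labels.

Sequence RIM15, rebuild both deletions in confirmed RIM15⁺ MLY41a, and calculate d as parent minus knockout. Photograph them together after six days on yeast extract and peptone agar with 0.5% glucose. Keeping mating type constant removes m, the modest independent reduction in MATα colonies.

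These relative sizes rest on visual scoring, so measure them on your own scale, and test baking strains separately.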